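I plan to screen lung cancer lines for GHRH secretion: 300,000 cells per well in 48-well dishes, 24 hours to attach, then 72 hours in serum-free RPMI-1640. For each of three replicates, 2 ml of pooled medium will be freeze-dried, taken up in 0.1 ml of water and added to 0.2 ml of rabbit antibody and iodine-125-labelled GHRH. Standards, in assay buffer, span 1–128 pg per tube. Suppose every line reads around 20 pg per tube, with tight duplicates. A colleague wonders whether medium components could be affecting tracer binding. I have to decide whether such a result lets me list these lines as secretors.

Let's follow everything that goes into the tube. Freeze-drying removes water and leaves the salts, so taking 2 ml down to 0.1 ml gives us twentyfold RPMI. After adding 0.2 ml of reagents, we are still at nearly sevenfold, which is roughly 0.9 M sodium and 2 osmolar. The bicarbonate also loses carbon dioxide during drying, so we may be pushing the pH well up. Our standards experience none of this.

Is that enough to matter? In a competitive assay, anything that reduces bound tracer is read as GHRH. Salt and pH shifts of this size can readily weaken antibody binding or disturb the separation step. Our 20 pg corresponds to only 10 pg per ml of original medium, and a drop in binding of a few tens of percent could plausibly supply all of it.

Now we look at the pattern. Different lines should differ in growth and secretion, yet all give the same value, and what they share is 2 ml of RPMI. Tight duplicates don't help us, because a salt effect would be very reproducible.

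So we can't list these lines as secretors. The likeliest reading is a medium artefact, although some real secretion could be hidden within it. We should incubate, dry and assay cell-free RPMI identically, and I expect it to read near 20 pg too. Then we desalt the samples on C18, check recovery of spiked GHRH, and run standards in identically processed medium. A line qualifies if it clearly exceeds that blank and dilutes parallel to the standards.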